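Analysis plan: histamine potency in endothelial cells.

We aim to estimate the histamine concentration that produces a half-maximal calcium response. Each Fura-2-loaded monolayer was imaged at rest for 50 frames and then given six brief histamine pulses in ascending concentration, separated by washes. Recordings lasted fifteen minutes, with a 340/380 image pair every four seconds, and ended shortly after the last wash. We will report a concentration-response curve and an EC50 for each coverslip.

Before extracting any peaks, we will fit D(t) = a·exp(−bt), with b of either sign, to each recording's pre-histamine ratio and extrapolate it to the end. The input will be the mean ratio over cell-covered pixels after alignment and background subtraction. Washes and final frames will be excluded because calcium may remain elevated in them.

This is needed because unequal fading at the two wavelengths moves the ratio itself. Since concentration increases with time, subtracting a fixed baseline would let drift masquerade as concentration dependence and bias the EC50.

Each cell's trace will be multiplied by D(0)/D(t). We will then subtract its corrected resting average, calculated without points beyond two standard deviations. Mean peak heights will be fitted to A = Amax·cⁿ/(EC50ⁿ + cⁿ), where c is concentration and n is the Hill coefficient.

Because the extrapolation is long, we will check that any nonresponding cells remain level and recalculate the EC50 at both confidence limits of b. Recordings with spontaneous activity before the first pulse will be flagged as unreliable.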